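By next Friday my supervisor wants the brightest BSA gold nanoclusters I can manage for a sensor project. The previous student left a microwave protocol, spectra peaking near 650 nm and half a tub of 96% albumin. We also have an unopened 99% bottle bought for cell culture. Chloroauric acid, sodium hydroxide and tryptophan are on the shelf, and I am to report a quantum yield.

The old tub goes first. Low purity is the largest avoidable loss, costing something like 30%.

Simply swapping bottles may leave light unclaimed, though. Cell culture albumin is often defatted, and bound fatty acids help these clusters emit. Its readiness to unfold buys little when base and heat open up the ordinary protein just as far. I'll read the label. If it has not been defatted, I can use it directly, as extra lipid has no proven value there. If it has, palmitic acid should lift its yield by about 25%, making it my best template.

Assuming it is defatted, this is my plan.

1. On Monday I dissolve palmitic acid in ethanol at 15 mg/mL. Six equivalents weigh 6 × 256/66,400 times the BSA mass, which comes to 62 µL for a full 40 mg reaction.
2. I give 1 mL of BSA (40 mg/mL) and 1 mL of chloroauric acid (10 mM) 90 seconds of mixing. Next come 0.2 mL of 1 M NaOH, 90 seconds of stirring, 10 seconds at 150 W and 20 minutes of standing.
3. I immediately take four 0.5 mL aliquots and add 0, 2.3, 4.7 and 14 µL of stock for 0, 1, 2 and 6 equivalents, balancing ethanol to 14 µL. Dosing at this point works as well as dosing beforehand.
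4. I keep them undialyzed at 4 °C and measure them together on Friday, near their peak. A month-old sample would have lost half its signal or more.
5. I dilute them, excite at 280 nm and integrate only the red cluster band. My yield is 0.12 multiplied by three ratios: sample over tryptophan emission, tryptophan over sample absorbance, and sample over tryptophan refractive index, the last squared.

The effect has been little tested across suppliers, so I want to see brightness climb with dose before adopting it.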